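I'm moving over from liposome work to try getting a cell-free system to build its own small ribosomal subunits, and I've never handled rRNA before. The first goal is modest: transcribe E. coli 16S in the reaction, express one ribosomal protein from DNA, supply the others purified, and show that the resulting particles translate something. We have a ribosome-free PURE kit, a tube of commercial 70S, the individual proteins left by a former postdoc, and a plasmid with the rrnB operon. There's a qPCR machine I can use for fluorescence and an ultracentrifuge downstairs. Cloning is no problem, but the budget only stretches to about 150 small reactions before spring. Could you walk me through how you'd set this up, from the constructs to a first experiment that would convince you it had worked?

I'd mark the new subunits so you can distinguish them from the native ones needed to make your protein. Clone mature 16S from rrnB behind a T7 promoter, with a published orthogonal anti-Shine-Dalgarno and C1192U for spectinomycin resistance, and linearise at its 3′ end. Make a matching orthogonal sfGFP reporter and an ordinary T7 construct for uS3, which functional subunits need. Read Shimojo and colleagues' 2020 R-iSAT paper for the closest protocol.

Before committing to that pair, spend six reactions comparing orthogonal and ordinary sfGFP on your 70S alone. Leak varies between labs, and even a few percent can hide weak assembly. If it leaks, one option is to replace both the standard strong Shine-Dalgarno and the anti-Shine-Dalgarno with their complements, keeping the spacing to the start codon. Native 16S should pair poorly with that reporter, but repeat the test to check. It's fine if the new subunits also read other messages.

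Check the inherited proteins on a gel, and test them for RNase by incubating with your transcript. Use gloves, filter tips and RNase inhibitor. Split some 70S on a 10 to 40% sucrose gradient at 1 mM magnesium to get 50S, collecting conservatively to avoid 30S.

First establish assembly with every protein supplied, 50S and no 70S. In 10 µL reactions, start around 0.3 µM 50S, 0.5 to 1 µM of each protein including bS1 (especially important for the complemented pair), and 5 to 10 nM of each template. Follow fluorescence in the FAM channel at 37 °C for six hours with the lid heated. Spend about 50 reactions on magnesium and template levels, and on confirming that omitting uS3 kills the signal. Watch the salt carried in with the proteins, because it inhibits PURE.

Use another 30 to titrate 70S, from about 0.1 down to 0.03 µM, and spectinomycin, starting near 100 µM. Then replace purified uS3 with its DNA, incubate for two hours, and add reporter and spectinomycin. Compare the complete reaction with no 16S template, no uS3 DNA, no reporter, and purified uS3 as the positive control. Triplicates on three days take 45 reactions, leaving 19 spare.

I'd be convinced by a signal reproducibly several times above both the no-16S and no-uS3 controls. Expect modest activity, since transcribed 16S lacks its modifications. If sfGFP is too faint, try NanoLuc on a luminometer. If even the all-purified reaction fails, reconstitute with 16S extracted from your 70S and an ordinary reporter to test the proteins.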